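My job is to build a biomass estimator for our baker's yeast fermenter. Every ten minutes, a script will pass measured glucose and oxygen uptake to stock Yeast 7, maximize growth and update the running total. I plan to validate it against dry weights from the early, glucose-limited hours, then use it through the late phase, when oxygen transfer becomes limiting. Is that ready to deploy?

The validation covers one regime, and the estimator must work in another. That matters with optimization, because a false pathway may offer little advantage until a resource becomes scarce. Agreement in times of plenty says little about what the solver will do in a shortage.

My shortage comes late, as glucose uptake climbs relative to oxygen uptake. Yeast 7 is known to overpredict growth there, even with both rates supplied, through a loop that probably yields energy without respiration. The estimator would pass its early test and then add nonexistent cells every ten minutes, prompting us to harvest too soon.

So the script needs changing. The loop uses mitochondrial aspartate transport that has no known literature support, and I'll close it for the entire run with `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. I'll also collect late dry weights and compare growth errors across uptake ratios with the reaction open and closed. Early estimates should barely move, while late ones should fall. If they still run high, I'll hold growth at its optimum for the worst time point, minimize total absolute flux and inspect the surviving loops before refitting ATP maintenance.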